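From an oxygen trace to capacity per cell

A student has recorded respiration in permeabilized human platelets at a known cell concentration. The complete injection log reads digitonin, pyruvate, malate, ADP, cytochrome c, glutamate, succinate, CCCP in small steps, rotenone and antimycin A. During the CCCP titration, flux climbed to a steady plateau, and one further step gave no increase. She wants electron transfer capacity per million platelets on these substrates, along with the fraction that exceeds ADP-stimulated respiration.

Each measured flux per millilitre, J, is the sum of respiratory chain activity and residual oxygen consumption, R. With n million cells per millilitre, each million respiring at rate j, we have J = nj + R. Antimycin blocks the chain, so the final reading supplies R, and j = (J − R)/n.

Optimal uncoupling removes the limit imposed by ATP synthesis. The rate j then equals electron transfer capacity, provided that nothing in the mixture restrains it. That condition can fail in platelets or PBMCs when 0.5 mM octanoylcarnitine is added during uncoupled respiration on NADH-linked substrates. Her log contains no octanoylcarnitine, so the ordinary reading, with all her substrates present, is the right one.

It follows that capacity is E = (J at the CCCP plateau − R)/n. The ADP-stimulated rate on the same fuels is P = (J after succinate − R)/n. The excess fraction is (E − P)/E, in which n cancels.

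All substrates preceded the titration, and the titration reached its plateau. She can report both results directly from this trace.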